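When a biochemical panel misnames the bacterium Stenotrophomonas maltophilia, it is easy to blame the panel. The error may lie in a separately entered oxidase test, which can read positive with one brand and negative with another, for reasons unknown. More generally, what looks like an organism's trait may partly belong to the product used to examine it.

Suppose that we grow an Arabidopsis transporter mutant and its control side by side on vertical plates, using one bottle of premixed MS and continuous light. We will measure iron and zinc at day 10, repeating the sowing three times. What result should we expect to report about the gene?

All three sowings depend on one product, so they can agree while sharing its peculiarities.

- The premix corresponds to the oxidase brand.
- Metal content corresponds to the test reading.
- The claim about the gene corresponds to the species name.

Here, however, a cause is known and can be tested directly. Premixes can contain citrate, 50 µM in one, that standard MS lacks. If ours does, iron may be lower, and the mutant may show a zinc gap that would vanish on the standard recipe. Evidence from a single mutant cannot guarantee this for ours.

Make the baseline from individual salts, then grow both genotypes with 0, 50 and 100 µM added citrate at pH 5.7. Compare mutant-to-control ratios across these media, and if they change, report a citrate-dependent phenotype.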